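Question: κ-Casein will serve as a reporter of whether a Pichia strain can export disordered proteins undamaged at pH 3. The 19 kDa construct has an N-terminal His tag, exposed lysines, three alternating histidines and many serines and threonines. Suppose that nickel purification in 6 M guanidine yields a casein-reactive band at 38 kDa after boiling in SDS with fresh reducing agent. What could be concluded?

Model answer: The doubled mass suggests a disulfide-linked dimer, but the sample has been reduced. The remaining difficulty is that one coordinate is being used to identify a molecule, although quite different species can coincide on it. In ribosome gradients, peaks attributed to ribosome splitting persist without the splitting factor, possibly because other complexes sediment alongside.

Here a cleaved chain bearing O-linked sugars could lie where glycosylated whole casein is expected, and a strain that cuts its product would be judged harmless.

We could conclude only that casein-derived material is exported. Glycosylation can outweigh the effect of truncation on mobility, and fragments lacking the tag can copurify in guanidine, probably through native histidines. Report a possibly truncated species of apparent mass 38 kDa. Before calling it undamaged, obtain its Edman start and compare tag and casein blots of constructs tagged at each end.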